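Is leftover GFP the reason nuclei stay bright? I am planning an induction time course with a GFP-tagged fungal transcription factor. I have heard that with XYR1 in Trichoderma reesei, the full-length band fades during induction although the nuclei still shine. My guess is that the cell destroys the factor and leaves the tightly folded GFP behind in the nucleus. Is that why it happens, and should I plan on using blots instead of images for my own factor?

Yours is the likeliest explanation, but it has not been demonstrated. In T. reesei germlings, between one and three hours on sophorose, full-length GFP–XYR1 weakens and GFP-sized bands strengthen in non-denaturing extracts, even with protease inhibitors. The nuclei are described as very bright. The fusion might also be breaking during extraction or in vacuoles, in which case the nuclear signal could be mostly intact protein. Dark cytoplasm around the nuclei doesn't settle the matter.

Nor does every fusion do this. GFP-tagged CRE1 stays largely whole in the same fungus on glucose. So test your own before abandoning either readout, since images alone may count fragments as factor, and an ordinary blot may pass off extraction damage as turnover.

1. Choose an early and a late imaging time. Image each culture and harvest it straight away.
2. Split each harvest. Snap-freeze one half for your usual extraction, and lyse the other immediately in TCA or hot SDS. This comparison matters most.
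3. Load both preparations on the same gel, choosing one that separates your fusion from 27 kDa GFP. A workable load is 20 µg of total protein per lane.
4. Add an untagged strain, a stable fusion, and 0.35 µg of total protein from a strain expressing GFP alone from a strong constitutive promoter. The stable fusion only reveals general degradation, so it cannot rule out a fragile fusion breaking in the tube.
5. Probe with anti-GFP and look at the denatured samples first.

If those are mostly full length at both times, keep imaging as your proxy for nuclear factor, and change lysis method if your usual one produces fragments. If fragments are still prominent, take whole-cell abundance from the full-length band in the denatured lanes and present the images only as GFP signal.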